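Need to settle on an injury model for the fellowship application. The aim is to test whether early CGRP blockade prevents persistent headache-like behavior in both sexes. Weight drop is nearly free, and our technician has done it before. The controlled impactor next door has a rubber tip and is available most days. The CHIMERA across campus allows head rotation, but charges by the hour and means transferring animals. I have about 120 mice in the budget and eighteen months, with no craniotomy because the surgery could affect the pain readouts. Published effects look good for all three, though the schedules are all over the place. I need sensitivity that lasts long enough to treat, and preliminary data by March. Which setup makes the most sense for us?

I'd use the controlled impactor next door, on the closed head with the scalp intact. It gives you repeatable impacts and easy access, without transfer stress confounding your pain readouts.

Start with three impacts 24 to 48 hours apart under brief isoflurane, with the head on foam. A 5 mm rubber tip at 4 to 5 m/s and 1 to 2 mm depth is a reasonable starting range, but check for fractures in cadavers, since severity depends on head support. Match anesthesia in shams and agree on analgesia with your vet.

Spend 32 mice on injury versus sham, eight per sex per group. Measure periorbital thresholds at baseline and days 2, 7, 14 and 28. Sensitivity often resolves within a few weeks, so finish with a normally subthreshold nitroglycerin challenge, around 0.1 mg/kg, to reveal persistent susceptibility. That is your March figure.

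Then use 80 for injury or sham, with anti-CGRP antibody or control started after the first impact, ten per sex per group. That leaves eight spare, and will detect only large sex differences.

If the pilot is flat, switch to weight drop, which has good precedent for CGRP-dependent headache behavior. Start there if your technician has already produced allodynia with it. CHIMERA is worth the cost only if rotation becomes central to your aim.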